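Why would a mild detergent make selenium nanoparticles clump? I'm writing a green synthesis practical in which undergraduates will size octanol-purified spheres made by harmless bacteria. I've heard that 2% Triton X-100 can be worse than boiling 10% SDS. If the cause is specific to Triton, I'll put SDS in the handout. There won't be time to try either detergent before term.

The cause is unsettled. Triton removes less cap yet can aggregate particles more. It might disturb a stabilizing inner layer, or repeated pelleting might cause clumping that residual SDS prevents. SDS itself gives unexplained differences between labs, from no significant size change to stepwise growth with cap loss, even for one strain.

Since you cannot test beforehand, omit both detergents from the main preparation. Have students size untreated particles, then check identically rinsed water, Triton and SDS portions as a side exercise, measuring aggregation by light scattering and assaying cap protein, carbohydrate and lipid separately.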